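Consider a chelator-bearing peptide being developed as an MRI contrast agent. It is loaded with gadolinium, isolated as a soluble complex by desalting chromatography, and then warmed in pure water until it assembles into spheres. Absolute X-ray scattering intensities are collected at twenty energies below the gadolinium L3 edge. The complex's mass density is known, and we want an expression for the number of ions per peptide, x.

Each gadolinium ion adds an energy-dependent amplitude f′ + if″. A sphere with electron contrast Δρ and metal density m therefore scatters as

I = P|Δρ + m(f′ + if″)|²,

where P = rₑ²N⟨V²F²⟩ carries particle concentration, size and shape. Expanding gives

I = I_S + 2f′I_C + (f′² + f″²)I_R,

with I_S = Δρ²P, I_C = ΔρmP and I_R = m²P.

These terms register metal whether or not it is bound. For aggregates grown in excess lanthanide chloride, m = xn₁ + n₂, where n₁ and n₂ count complexes and accumulated salt units per volume, and a separate salt phase is needed. This complex, however, was desalted before assembling in pure water. Hence n₂ = 0, and the ordinary homogeneous sphere applies.

Let one complex have Z electrons and volume v = M/(dN_A), converted to Å³, for formula mass M and density d. Then Δρ = n₁(Z − 0.334v), so

I_C/I_S = x/(Z − 0.334v).

Extract the three terms at each q, confirm I_R ≥ I_C²/I_S, and fit them together with lognormal radii, letting Z and M follow x. The fitted x is the bound ratio.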